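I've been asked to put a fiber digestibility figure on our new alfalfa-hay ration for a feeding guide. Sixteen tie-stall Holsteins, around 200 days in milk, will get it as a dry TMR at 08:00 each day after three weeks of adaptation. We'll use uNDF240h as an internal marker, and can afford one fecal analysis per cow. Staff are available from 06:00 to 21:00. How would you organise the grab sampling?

Start with the fact that you'll take a small portion of a continuous output from a system that gets its input once a day. Such outputs often vary on a timetable. Portions taken at a habitual hour then share an error, and close agreement among them gives no warning of it.

In your cows, the marker content of feces varies through the day, probably because feeding and cud chewing push digesta along irregularly. The calculation reads marker-rich feces as evidence of more complete digestion. Collecting just after the morning feed would make your guide understate the ration, while collecting only between 18:00 and 20:00 would probably flatter it. Allow for something like one to three percentage points, which is too rough a figure to use as a correction.

The useful hours have to be known from experience with this feeding system, and that experience is still slight. Marker and calculated fiber digestibility generally bottom out within four hours of delivery and approach their maximum at twelve. For you, the simplest choice is one sample per cow at 16:00, eight hours after feeding, on three consecutive days, which should approximate the daily mean. Dry the samples and pool equal dry weights within each cow, so that you stay at sixteen analyses. Alternatively, collect at 20:00 and the following 08:00 delivery for three days, and pool those six samples so that high and low roughly offset.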